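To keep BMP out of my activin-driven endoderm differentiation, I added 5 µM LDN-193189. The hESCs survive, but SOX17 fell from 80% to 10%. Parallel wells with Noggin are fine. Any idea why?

Your LDN dose is the likeliest problem. The usual range is 100 to 250 nM, and at 5 µM it loses selectivity and can inhibit the activin receptor pathway that drives SOX17. The healthy Noggin wells argue that blocking BMP is not itself the cause.

For the next run, keep activin constant and compare:

- LDN at 50, 100 and 250 nM, plus 5 µM to reproduce the failure.
- DMSO matched to the highest dose, particularly if it exceeded about 0.1%.
- Noggin and activin alone as your benchmarks.

For a quicker answer, blot for phospho-Smad2 and phospho-Smad1/5 after one to two hours. I would expect 5 µM to reduce both, while a suitable dose spares phospho-Smad2. A BMP4 challenge in spare wells helps if basal phospho-Smad1/5 is faint.

If low doses spare phospho-Smad2 but still reduce SOX17, LDN may be blocking the early BMP signal that helps primitive streak formation more completely than Noggin does. In that case, add it only after the first 24 hours, or stay with Noggin, which already works for you.

Recheck the stock calculation too, and make a 1 mM working stock so that 1:10,000 gives 100 nM. Start with fresh cells, as the affected wells have probably taken another fate.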